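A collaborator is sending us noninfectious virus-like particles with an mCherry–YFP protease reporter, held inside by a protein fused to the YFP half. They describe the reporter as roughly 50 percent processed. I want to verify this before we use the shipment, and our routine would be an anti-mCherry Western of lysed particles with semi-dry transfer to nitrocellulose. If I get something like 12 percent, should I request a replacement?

The apparent processing of these reporters in particle lysates depends on which half you detect. Anti-mCherry reads several-fold below anti-GFP, and imaging mCherry release, which involves no transfer, supports the higher reading better. Your 12 percent could therefore come from a shipment that looks half processed by anti-GFP.

You may wonder what causes this. The likely answer is under-detection of free mCherry, with weaker transfer or weaker antibody binding as possible reasons. Your acceptance decision doesn't require knowing which.

Ask how the collaborator obtained their figure. Split one lysate between two lanes, probe with anti-mCherry and anti-GFP respectively, and divide product by product plus precursor in each, avoiding saturation. Then permeabilize some particles and look for mCherry release, since uncut reporter stays anchored. Treat this as a check of approximate agreement, because neither anti-GFP nor release supplies a calibrated true value.

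Save the mCherry ratio for rough comparisons between shipments blotted alike. Accept this one if anti-GFP and release support substantial processing, and request another if both indicate little.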